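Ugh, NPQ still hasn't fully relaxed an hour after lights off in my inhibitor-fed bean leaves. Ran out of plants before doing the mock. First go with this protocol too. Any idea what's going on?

My best bet is photoinhibition (qI), especially if you fed lincomycin or another PSII repair blocker. Without a mock, though, you can't blame the inhibitor, and some NPQ remaining after an hour is normal.

1. Photodamage is likeliest if Fv/Fm stays low for hours. Try halving the light or exposure time.
2. Retained zeaxanthin also relaxes slowly, and dim light (10 to 20 µmol photons/m²/s) helps it clear.
3. Feeding stress shows as wilting or a starting Fv/Fm below about 0.78. Recut petioles under water and lower the dose.
4. Frequent saturating pulses can sustain quenching, so space them five minutes apart.

Check your starting Fv/Fm now. Next time, split each bean's primary leaves between mock and inhibitor, dark-adapt for 30 minutes and follow recovery for three hours. If both lag, adjust the protocol first.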